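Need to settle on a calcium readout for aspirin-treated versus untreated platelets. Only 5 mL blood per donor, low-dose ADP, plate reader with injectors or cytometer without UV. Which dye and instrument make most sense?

I'd use Fura-2 in washed platelets on the plate reader, provided it can excite at 340 and 380 nm. The injectors catch an ADP response that peaks within seconds, and the ratio reduces loading differences. If it can't, use Cal-520 on the same reader and report ΔF/F0. Your 5 mL should yield roughly 20 wells of 100 µL at 2 × 10⁸ platelets/mL, or twice that in half-area plates.

Collect into ACD and spin at 200 g for 15 minutes without the brake. Load the platelet-rich plasma with 2 to 4 µM Fura-2 AM for 45 minutes at 30 to 37°C. If you're treating in vitro, split it after adding dye and give 100 µM fresh aspirin or vehicle for the last 30 minutes. Wash with prostacyclin and apyrase, then resuspend in HEPES-Tyrode's with about 0.02 U/mL apyrase and rest for 30 minutes so the prostacyclin wears off. The apyrase matters, because released ADP desensitises P2Y1 and can erase your response.

Add 1 mM calcium just before reading at 37°C. Read one well at a time, about once a second, with 20 seconds of baseline and two minutes after injection. Pilot 0.3, 1 and 3 µM ADP, then run a submaximal dose in triplicate, alternating treated and untreated wells because responsiveness fades. Include a buffer injection, and compare peak and area with donors as your replicates.

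Aspirin may barely change the initial ADP peak, since it blocks thromboxane feedback, which is limited in dilute, unstirred platelets. Include arachidonic acid, starting around 10 µM in albumin-free buffer, to show that the aspirin worked. U46619 at 1 µM should still activate both groups.

The cytometer becomes the better choice if counts are low or washing keeps killing the ADP response. In that case, use Fluo-4 in diluted whole blood or platelet-rich plasma with a non-blocking platelet marker, accepting that you may miss the peak unless you can add ADP during acquisition.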